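Can a curve bend without anyone following it? A lung-function reference pooled across ancestries predicts larger volumes in the very old than any of the earlier group references. Probably that is because the group with the largest lungs dominates the oldest data, so a changing mix looks like slower ageing.

Or take blood dried on a glass-fibre strip. The plasma zone looks uniform, but for unknown reasons yields most protein beside the red cells. Cut one patient's strip closer than another's, and you invent a difference between patients. Both comparisons change what they sample along the way.

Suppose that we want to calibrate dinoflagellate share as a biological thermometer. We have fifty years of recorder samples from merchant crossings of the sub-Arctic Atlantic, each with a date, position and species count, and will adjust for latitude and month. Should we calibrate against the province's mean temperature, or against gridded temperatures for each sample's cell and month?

Our years are like those age bands, each with its own membership, and a ship's track is like the cut across the strip. Using the province mean could pair rising temperatures with plankton from unwarmed water, making a responsive indicator look useless.

Take the second way. Sub-Arctic recorder locations show no warming, even after those adjustments, although the province warms. That bias is as big as the signal, and probably comes from moving routes. Before calibrating, fit month, latitude and year to the sampled cells and to the complete grid, using one product. Compare the year slopes and their intervals. If they part company, your thermometer speaks only for the waters sampled.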